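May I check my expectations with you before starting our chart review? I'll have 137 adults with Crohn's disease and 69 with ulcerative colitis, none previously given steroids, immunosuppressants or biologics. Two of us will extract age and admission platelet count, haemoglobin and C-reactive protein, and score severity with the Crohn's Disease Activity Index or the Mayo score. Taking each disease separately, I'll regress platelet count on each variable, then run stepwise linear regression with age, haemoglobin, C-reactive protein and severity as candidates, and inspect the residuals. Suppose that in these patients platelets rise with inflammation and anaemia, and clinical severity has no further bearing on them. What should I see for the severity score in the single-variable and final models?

I'd start with what the severity scores share with your other variables. Patients with more active disease tend to have higher C-reactive protein and lower haemoglobin. The Crohn's Disease Activity Index includes haematocrit directly, and the Mayo score includes rectal bleeding and endoscopic inflammation. If inflammation and anaemia raise platelets, people with higher scores will therefore tend to have higher counts, even though the score adds nothing of its own. A single-variable regression will pick up that shared association.

Once C-reactive protein and haemoglobin are in the model, the question becomes whether severity predicts platelets among patients with similar values for both. On your assumption it doesn't, so its coefficient should shrink towards zero.

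Could the overlap make stepwise selection keep severity and discard one of the real predictors? That would be likely if they were nearly interchangeable, but these scores depend heavily on symptoms and usually correlate only moderately with blood tests. The laboratory measures should generally win. Severity could occasionally survive by chance, or by capturing inflammation that C-reactive protein misses, and selection will be less stable with 69 patients than with 137. That doesn't change the most likely outcome.

For scale, a correlation needs to reach roughly 0.17 in your Crohn's group and 0.24 in your colitis group to be significant at the 5% level, so moderate associations should be detectable in both, while a weak one could be missed in colitis.

You should see a positive, probably significant, slope for severity on its own in each disease. It should then drop out of the final models, leaving C-reactive protein with a positive coefficient and haemoglobin with a negative one. Platelets would still track clinical severity, with inflammation and anaemia accounting for the link.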